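Whenever you detach tightly adherent cells to measure surface marker intensity by flow cytometry, consider that the harvest may change the readout, even with an enzyme as mild as Accutase. This happens with mouse bone marrow macrophages grown in GM-CSF on tissue-culture-treated dishes. These cells cling so firmly that it is natural to warm and prolong the digestion. But Accutase for 5 minutes at room temperature followed by 10 minutes at 37°C shifts their CD11b intensity somewhat compared with an enzyme-free harvest on ice. You could then mistake an effect of harvesting for the cells' phenotype.

The shift arises because of the warmer, longer incubation taken as a whole, so don't blame heat or time alone. One possible explanation is that Accutase cleaves CD11b or its epitope. Another is that live cells internalize or redistribute CD11b when detached warm.

To measure CD11b on these cells, digest with Accutase for 10 minutes entirely at room temperature, then gently scrape off the remaining cells. Copy both the time and the temperature before varying either. Expect CD11b intensity comparable to that after an EDTA harvest. F4/80 intensity and some subset frequencies still differ moderately between these two harvests.

Check each marker you intend to quantify against a parallel dish harvested with EDTA for 15 minutes on ice, followed by scraping. Compare intensities within matched live-cell gates. A difference beyond replicate variation shows that the readout depends on the harvest, but not which value is right. The EDTA harvest needs heavy scraping and leaves only about 70% of these cells alive, so it is an imperfect reference. Check yield and viability after the room-temperature digestion too, as they may not match those of the warm protocol.

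Don't assume that the shift or its remedy carries over to other antibody clones, stimulated cells, or human or tissue macrophages. Check first in M-CSF macrophages on treated dishes as well, where even a short room-temperature digestion may affect CD11b.

The usual approach still has its place. On untreated dishes, room-temperature Accutase leaves CD11b undisturbed in GM-CSF macrophages (5 minutes) and M-CSF macrophages (3 minutes). However, switching to those dishes changes subset frequencies and makes resting gene expression more inflammatory. On treated dishes, warm digestion plus scraping recovers live GM-CSF macrophages better than a cold EDTA or PBS harvest.

If you mainly need plenty of live cells, keep the warm digestion. If CD11b intensity is the readout, use 10 minutes at room temperature, scrape off the rest, and confirm against EDTA.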